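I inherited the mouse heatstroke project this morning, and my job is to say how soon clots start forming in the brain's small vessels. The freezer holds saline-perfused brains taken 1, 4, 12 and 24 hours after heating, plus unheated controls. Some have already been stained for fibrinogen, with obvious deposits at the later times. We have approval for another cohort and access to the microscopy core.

The natural first move is to finish staining and pick the earliest positive hour. But those brains contain only what withstood a flush. If the first coagula drift or cling weakly, they probably left with the saline, and I would be dating stable deposition. Perfusing the controls identically tells me nothing about that loss. Above all, I need to look before anything is flushed.

I'll image new heated and unheated mice alive, beginning at the earliest hour, with no heparin to suppress clotting. Each gets 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours before imaging. For plasma, I'll use intraperitoneal 2% Evans blue at 4 mL/kg.

While thinning the skull, I must pause and irrigate so the drill adds no heat injury. I'll take two-photon stacks at four to six locations and film for 15–45 minutes, because a clot may pass or dissolve between stills. Bright aggregates against dim flowing fibrinogen go into two tallies, moving and stationary. I'll also log dark stretches without flow as possible unlabelled clots.

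Then I'll perfuse and stain the same brains. Washout is an inference from limited work in another disease, so I want to see whether coagula I filmed really are absent from sections.

The microscope only reaches superficial cortex. For deeper regions, I'll pilot an unperfused group at each hour, with decapitation under deep anaesthesia, prompt removal and halving of the brain, about 24 hours in cold 4% paraformaldehyde, and cryoprotection. Leftover plasma will stain, so only discrete aggregates with fibrin-specific or platelet signal count. Unheated, unperfused brains with the same fixation delay will set my threshold and account for post-mortem clotting.

Each mouse is one replicate, compared with controls prepared its way. I'll report separate times for first coagula and flush-resistant deposits, and sample sooner if hour 1 is already positive.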